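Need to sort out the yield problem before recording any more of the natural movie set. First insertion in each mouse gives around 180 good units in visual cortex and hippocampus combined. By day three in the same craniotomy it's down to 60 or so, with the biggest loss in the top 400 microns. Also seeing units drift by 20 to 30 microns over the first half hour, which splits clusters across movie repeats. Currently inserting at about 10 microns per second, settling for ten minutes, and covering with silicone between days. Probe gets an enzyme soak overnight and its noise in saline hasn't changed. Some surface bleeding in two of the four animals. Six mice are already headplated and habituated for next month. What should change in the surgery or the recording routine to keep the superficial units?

My best bet is cumulative surface damage from bleeding, drying and repeated penetration, since the loss is superficial and the probe's saline noise is unchanged. For the six mice, make small, fresh craniotomies for each site where space allows, and record the essential movies in the first two sessions.

Drill in short bursts with cool saline, leave the dura intact if the probe will pass, and ask your vet about perioperative dexamethasone. Keep the surface wet, and put a soft gel such as Dura-Gel under the silicone so removal doesn't tear vessels. Rinse the enzyme off thoroughly. When reusing an opening, move at least 200 microns and avoid vessels.

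The drift is probably tissue relaxing. Insert at 2 to 3 microns per second, overshoot by 100 microns, retract, and settle for 30 to 45 minutes. Motion correction with Kilosort 4 or DREDge may also rescue your existing split clusters.

Check first whether the two mice that bled lost more units, then compare fresh and reused openings on day three in the first new mouse. Recovery at the fresh site implicates local damage, while dimpling suggests thickened dura, which a sharpened tip helps. Confirm the surface from the LFP, since swelling shifts apparent depth. If both sites are poor, switch to one or two sessions with multiple probes.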